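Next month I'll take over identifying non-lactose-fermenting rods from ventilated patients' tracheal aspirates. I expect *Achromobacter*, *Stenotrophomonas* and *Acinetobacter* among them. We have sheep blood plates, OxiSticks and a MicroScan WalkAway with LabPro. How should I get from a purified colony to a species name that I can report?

Set up the panels normally, but hold any oxidase-positive isolate that could be *Stenotrophomonas maltophilia*. LabPro builds oxidase into the biotype, so that single entry can give this species another non-fermenter's name, even at high probability. Some isolates react with OxiSticks but not on a Bactident retest, probably through a difference between the products. Order Bactident now, and handle held isolates as follows.

First, derive positive and negative versions of the biotype from the same wells and look up each. Different species tell you that the name rests on oxidase, though the software cannot tell you which entry is true.

Next, grow one fresh blood plate and test it with both products in the same sitting. Include controls, keep to each maker's reading time, and use a reader who doesn't know the candidate names. Write down both results.

When neither product reacts, use the negative biotype, with 85% or above counting as high probability. When only one reacts, that name is provisional. Send that isolate, and any that reacts with both, for MALDI-TOF or sequencing before you finalize the report.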